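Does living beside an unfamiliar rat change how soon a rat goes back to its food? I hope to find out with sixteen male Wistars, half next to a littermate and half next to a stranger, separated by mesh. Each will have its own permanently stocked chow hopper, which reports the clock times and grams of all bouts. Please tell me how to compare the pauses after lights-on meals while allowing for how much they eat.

Use calculated gut fullness to make that allowance. With freely fed male Wistars on chow in the light phase, it predicts pauses more accurately than the familiar first-pause-per-gram satiety ratio.

Let x be zero after a long break in eating. Before each later bout, reduce x to max(0, √x − 0.00055 × t/2)², where t is seconds since feeding stopped, then add the grams consumed. Pool each group's daytime meals and fit pause = a + b × x at meal end. The points will be widely spread. Judge the neighbor's effect from the distance between the lines at fullness values both groups reach.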